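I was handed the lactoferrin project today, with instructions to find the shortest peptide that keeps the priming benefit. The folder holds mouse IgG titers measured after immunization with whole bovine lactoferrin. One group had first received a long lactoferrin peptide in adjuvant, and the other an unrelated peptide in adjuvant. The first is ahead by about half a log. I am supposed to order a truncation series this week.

Before trimming anything, I need to know that a benefit exists. An unrelated peptide can pull titers down by that same half log, even with no homology and no measurable response after priming. If ours did, every inactive truncation would seem to work. The effect is thinly documented, so I can't assume it either way.

I'll rerun both groups beside adjuvant-only mice, immunize them identically, and put Tukey intervals on the log10 differences. If the long peptide tops both, I'll order truncations. If it tracks adjuvant alone and the unrelated group sits lower, I'll report control suppression.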